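A tube of tobacco cell lysate can glow with reporter protein even when a supposedly essential enzyme is left out. That enzyme loads an unnatural amino acid onto transfer RNA, but the lysate's own enzymes probably do so too. A dead preparation can therefore appear to work.

A binding protein normally melts at a higher temperature when given its ligand. Some freshly purified ones show no rise, probably because they retain ligand from their host cells. Repeated dialysis can bring out the response.

In both cases, the starting material seems to provide what the experimenter adds.

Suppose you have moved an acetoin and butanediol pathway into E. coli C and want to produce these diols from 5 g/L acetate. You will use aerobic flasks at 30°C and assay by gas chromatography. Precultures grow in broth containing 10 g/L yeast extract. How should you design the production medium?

Carrying a rich mixture forward would give the cells a second source of raw material, raising the baseline and obscuring the intended one.

| System | Addition | Likely existing supply |
|---|---|---|
| Lysate | Loading enzyme | Host enzymes |
| Binding protein | Ligand | Retained ligand |
| Culture | Acetate carbon | Extract carbon |

In E. coli W, extract can give healthy cultures that make almost no diol from acetate. Suspect the same false success in strain C, and check by omitting acetate.

As with the protein, though, recovering a response takes removal of the background, which subtraction cannot do. Because removal may also stall growth, substitute what is known to work in W: buffered mineral medium, vitamins and one initial dose of about 0.9 g/L aspartate. Prefer a host lacking ldhA and adhE despite the aeration. Inoculate washed cells at OD600 0.5, and find the smallest aspartate dose that preserves the gain over acetate-free flasks.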